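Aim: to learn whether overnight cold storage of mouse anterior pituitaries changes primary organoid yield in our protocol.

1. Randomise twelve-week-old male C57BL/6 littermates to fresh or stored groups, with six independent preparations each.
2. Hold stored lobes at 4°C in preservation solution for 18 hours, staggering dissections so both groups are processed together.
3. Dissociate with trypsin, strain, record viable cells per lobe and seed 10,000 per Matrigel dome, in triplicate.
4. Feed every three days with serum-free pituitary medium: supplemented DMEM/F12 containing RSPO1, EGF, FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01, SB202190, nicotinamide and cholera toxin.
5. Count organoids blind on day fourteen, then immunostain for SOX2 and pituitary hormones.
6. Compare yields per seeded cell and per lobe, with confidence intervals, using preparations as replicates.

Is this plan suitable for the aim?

Cold storage could change yield in two ways: we might recover fewer living cells, or the recovered cells might form organoids less readily. We need the design to distinguish these, because seeding equal numbers of viable cells can conceal losses. If fragile endocrine cells die while stem cells survive, stored tissue could even look better per seeded cell. Here we also record viable cells per lobe and calculate yield per lobe, so enrichment should not be mistaken for a real gain.

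Next we can look at timing. Staggered dissections let both groups share the same trypsin, Matrigel and medium. They do put collection at different times of day, and pituitary secretion follows daily rhythms, but a large effect on organoid formation over two weeks seems unlikely. That offset is also part of using overnight storage in practice. Stored tissue might be more sensitive to trypsin, or yield cells that pass a viability stain and die later, but both are real consequences of storage that we want counted.

Would the culture give us a usable readout? The medium supplies the growth factors and pathway inhibitors appropriate for expanding pituitary stem cells, and 10,000 cells per dome is a reasonable input when only a small minority will form organoids. Straining limits carried-over fragments, and fourteen days allows growing structures to stand out from leftover clumps.

Finally, we should consider identity. In this expansion medium we expect mostly SOX2-positive organoids with little hormone staining, so weak hormone signals would not imply storage damage. SOX2 alone does not prove pituitary origin, but dissected anterior lobes make that origin likely, and we are making no claim about endocrine function.

I'm fairly confident that none of these risks undermines the comparison, so we should go ahead as planned. The confidence intervals will show how large a storage effect remains plausible for young adult males under this protocol.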